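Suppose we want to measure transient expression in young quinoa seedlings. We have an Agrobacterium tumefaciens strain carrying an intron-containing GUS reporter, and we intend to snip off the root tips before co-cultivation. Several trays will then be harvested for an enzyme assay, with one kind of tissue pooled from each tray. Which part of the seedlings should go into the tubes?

A positive reading requires that DNA is delivered, that cells express it detectably, and that those cells end up in the tube. Wounding can help the seedling as a whole without making the wounded organ a good sample. In three- to five-day-old ice plant infected with EHA105 carrying pBISN1, root tip removal increases how many seedlings stain for GUS, yet staining is mostly in cotyledons and absent from roots. A blank root sample therefore cannot establish that transformation failed.

It follows that the tissue must be chosen by its signal. Separate one infected quinoa batch into cotyledons, hypocotyls and roots, and run the enzyme assay on equal amounts of each. The intron keeps surviving bacteria from supplying the activity.

Are cotyledons sure to win? No. You can rely on the staining pattern in that ice plant system, but it is not established for quinoa, where cotyledons are only a candidate worth trying. The comparison is useful whichever organ leads. Run it before the main harvest, and fill the tubes with the tissue that reads highest.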